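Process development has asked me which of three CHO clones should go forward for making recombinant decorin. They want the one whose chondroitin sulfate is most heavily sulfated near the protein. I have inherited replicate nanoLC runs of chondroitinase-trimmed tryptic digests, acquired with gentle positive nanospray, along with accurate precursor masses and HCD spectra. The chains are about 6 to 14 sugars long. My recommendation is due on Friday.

A hasty ranking from fragment annotations would make every clone look undersulfated and could pick the wrong one, because HCD strips sulfate. Dismissing the files and awaiting negative-mode data would also be a mistake. Loss during gentle ionization appears limited, so the precursors should hold the numbers I need.

I will use HCD to confirm the decorin peptide. For each neutral monoisotopic precursor mass M, corrected for adducts and other modifications, I will solve s = (M − peptide − 993.2809 − 379.1115k)/79.9568, with k extra disaccharides, requiring an integer composition within 10 ppm. A fragment 212.0086 Da above the bare peptide marks phosphoxylose, whose phosphate I must exclude from s. I can then compare the clones' area-weighted sulfate counts at matching chain lengths, as a relative measure.

Support for limited loss comes from a single setup, so I will first overlay traces one sulfate apart. Resolved peaks support genuine glycoforms. If large lighter peaks shadow heavier ones exactly, my counts are minimums, and I will request a softer rerun before choosing between close clones.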